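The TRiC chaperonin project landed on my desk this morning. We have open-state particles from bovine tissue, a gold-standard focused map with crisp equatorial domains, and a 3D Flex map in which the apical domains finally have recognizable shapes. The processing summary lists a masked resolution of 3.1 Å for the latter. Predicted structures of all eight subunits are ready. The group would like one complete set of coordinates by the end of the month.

The routine is to enter the masked resolution into the refinement program and use the prettier map, but that number can conceal overfitting. A single deformation model produced both flexible half-maps. Any noise it made them share in the solvent disappears under a tight mask, and noise-substitution correction isn't designed to detect it.

So my plan hinges on the unmasked curve.

First, I'll keep the focused reconstruction as my control and collect both pairs of unfiltered halves. For each pair, I'll correlate the Fourier coefficients shell by shell, using Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), once on the whole box and once inside a common tight mask.

Second, I'll examine the tails as far as Nyquist. An earlier drop without the mask is normal. A tail that levels off above zero or lifts again is the warning, provided the control lacks it. I'll write down its starting resolution. Matching tails would send me hunting for duplicate picks.

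Third, I'll compare the maps' local resolution and appearance in the equatorial ring and every apical domain.

Fourth comes the choice. A quiet tail and improved density let me use the flexible map to its local resolution. A suspect tail disqualifies everything at that starting resolution or finer, regardless of the advertised 3.1 Å. I could still use apical domains resolved much more coarsely. I'd low-pass the map to their resolution, or a little coarser, and fit the predictions under distance restraints without reading side chains. Then I'd refine the assembled chaperonin against the focused map, with reference restraints holding those folds.

Last, I'll verify that helices sit in the filtered density and run a model-map FSC against the control. The write-up gets both half-map curves and a table of domains and supporting maps. Little is established about how this artifact affects protein density, and even a quiet tail is no guarantee.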